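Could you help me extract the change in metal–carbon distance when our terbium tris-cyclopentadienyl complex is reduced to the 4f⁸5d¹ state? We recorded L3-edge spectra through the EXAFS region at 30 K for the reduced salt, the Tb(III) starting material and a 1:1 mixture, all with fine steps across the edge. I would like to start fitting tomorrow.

A quick fit could report a Tb(II) distance for material that oxidized during collection. The main peak will hardly warn you, since reduction lowers it by 1 eV or less.

Before fitting, differentiate each normalized edge twice, using identical grids and smoothing. Find the starting material's separate minimum 2–3 eV below its peak maximum, and confirm that it remains visible, though weaker, in the mixture. Reduction removes this feature. If your salt lacks it at comparable noise, fit the data as mostly Tb(II), without claiming a purity. If it persists, your distance includes Tb(III).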